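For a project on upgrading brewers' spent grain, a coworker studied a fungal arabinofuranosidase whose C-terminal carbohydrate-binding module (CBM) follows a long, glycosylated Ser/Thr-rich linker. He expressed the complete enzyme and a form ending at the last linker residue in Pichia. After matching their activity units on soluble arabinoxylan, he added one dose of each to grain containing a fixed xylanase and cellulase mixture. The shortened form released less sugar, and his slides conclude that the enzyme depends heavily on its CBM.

That conclusion is premature, chiefly because the shortened form keeps its linker. An enzyme trailing a glycosylated linker can do worse on biomass than the catalytic domain by itself, which may magnify the apparent value of the CBM several times over. Laboratories disagree on how general this is, and his linker could be neutral or useful. He can find out in six steps.

1. He should make three proteins in Pichia: the complete enzyme, the domain with its linker, and the domain only. Adding the third matters more than any other change.

2. To design it, he should identify the last helix of the catalytic domain, or whichever element closes the fold, in a model. The construct should stop a few residues later, before the Ser/Thr-rich region, since cutting into the fold may destabilize it.

3. He should determine each melting temperature and hydrolyze well below the lowest. If the shortest protein is unstable in the assay, he should extend it.

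4. He should record activity per mole on both arabinoxylan and grain, and dose by moles. Truncation can change activity on model substrates, so matched units may mean unequal amounts of enzyme. Good activity and stability do not clear the linker of suspicion.

5. He should replace the single dose with a series covering at least a hundredfold, closely spaced at the bottom, in the same background mixture. From it he can interpolate the dose D giving a chosen sugar yield at a fixed time. Several targets and error estimates are needed, because small yield differences become large dose ratios as curves level off.

6. He should calculate D(domain only)/D(complete) for the net benefit of module and linker, and D(domain with linker)/D(domain only) for the residual linker's effect. Multiplied together, they give what his original pair would show. A linker ratio near one means the controls agree. If it is clearly higher, the slides should show both, starting with the net benefit.

Neither comparison isolates the CBM perfectly, because a linker may act differently once its end is free. He should also work at the intended solids loading, as CBM benefits can diminish at high solids.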